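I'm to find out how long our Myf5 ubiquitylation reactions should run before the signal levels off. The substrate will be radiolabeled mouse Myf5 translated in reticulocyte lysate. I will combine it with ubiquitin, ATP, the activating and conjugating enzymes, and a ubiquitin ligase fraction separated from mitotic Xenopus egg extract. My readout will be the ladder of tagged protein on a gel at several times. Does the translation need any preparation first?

I'll add the translation untreated. Preparation becomes an issue when measuring how much Myf5 whole mitotic egg extract can destroy, because lysate-made protein is degraded less completely there unless it is first treated with phosphatase. My reactions use a ligase fraction, though, and I am measuring tagging. In that assay, dephosphorylating Myf5 strongly reduces ubiquitylation, so treatment would remove much of the ladder I need to see. I'll run the ordinary time course, quantify the tagged protein in each lane, and choose the earliest time at which it levels off.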